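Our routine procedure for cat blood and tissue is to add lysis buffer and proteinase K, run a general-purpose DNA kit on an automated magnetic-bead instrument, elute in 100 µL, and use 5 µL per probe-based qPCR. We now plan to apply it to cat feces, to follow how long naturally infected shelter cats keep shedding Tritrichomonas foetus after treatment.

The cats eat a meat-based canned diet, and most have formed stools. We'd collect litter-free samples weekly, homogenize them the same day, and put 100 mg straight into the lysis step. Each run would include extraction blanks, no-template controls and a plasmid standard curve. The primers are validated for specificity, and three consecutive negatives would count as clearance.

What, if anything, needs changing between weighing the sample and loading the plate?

The parasite's DNA first has to get into your 100 mg portion, and same-day homogenization helps with both patchiness and decay. It then has to be released. Trichomonads have no tough wall like a coccidian oocyst, so lysis buffer and proteinase K should suffice without bead beating.

Next it has to bind to the beads, and here feces differ from blood and tissue. Undigested solids can interfere with bead collection and washing, while abundant bacterial DNA competes for binding. Bile salts, pigments and complex polysaccharides can also travel with the DNA into the eluate and inhibit the polymerase. Avoiding litter removes one source of trouble, and a meat diet reduces plant inhibitors, but neither removes what the cat and its gut bacteria produce. Formed stool also packs more solids into 100 mg than diarrhea does. A general-purpose kit may cope, but its performance on blood and tissue doesn't establish that.

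Would your controls reveal a failure? Blanks and no-template controls detect contamination, the plasmid curve shows amplification in clean solution, and primer specificity guards against false positives. All could look perfect while a fecal sample fails. Your 5 µL represents only 5 mg of stool even at full recovery, so modest losses or inhibition could erase the weak signal expected after treatment. Three consecutive negatives help with intermittent shedding, but the same cat on the same diet could inhibit the reaction every week. Continued shedding would then be recorded as clearance.

I would switch to a stool-specific extraction with an inhibitor-removal step and a spin to clear solids after lysis, using your instrument if it is compatible. As the one added control, spike a fixed, modest amount of unrelated DNA into each sample at lysis and compare its Cq with that of a spiked blank. Count a negative toward clearance only when that control falls within a preset range, and re-extract the sample when it does not.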